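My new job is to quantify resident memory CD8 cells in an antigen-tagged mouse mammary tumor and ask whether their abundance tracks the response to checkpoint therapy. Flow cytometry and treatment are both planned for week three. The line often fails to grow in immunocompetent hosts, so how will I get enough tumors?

One anti-CD8 dose at inoculation secures take for an antigenic pancreatic line, with CD8 cells returning in roughly three weeks. For mammary tumors, I must pilot that: 200 µg intraperitoneally versus isotype, following take, depletion and recovery.

Yet I might distort the very population I'm counting. In some models, early CD40L blockade eliminates CD103-positive tumor-specific CD8 cells and defeats radiation plus anti-CTLA4 despite normal antigen-specific numbers. Whether anti-CD8 leaves similar damage is unknown.

If the pilot succeeds, I'll add identically treated, size-matched undepleted tumors and compare CD103 on tumor-specific CD8 cells across both groups.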